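When one part of a model is imposed wrongly, the adjustable parts take up the error.

Brain imagers choose how many networks to extract from resting scans. Choosing few probably forces distinct signals to share one time course, and the estimated connections become denser and less consistent between people.

Chemists fit neutron scattering from oil-water mixtures by assuming a single blurred boundary. Bulky sugar surfactants probably add a layer that this omits, so the interfacial area can come out too large, even with a convincing fit.

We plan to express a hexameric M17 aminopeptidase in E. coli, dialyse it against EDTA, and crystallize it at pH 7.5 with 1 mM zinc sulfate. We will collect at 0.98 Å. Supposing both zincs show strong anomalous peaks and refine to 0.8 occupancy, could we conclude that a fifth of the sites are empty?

This plan also measures one thing by taking another for granted.

| Case | Imposed | Takes up the error |
|---|---|---|
| Brain | Network count | Connections |
| Scattering | Boundary shape | Area |
| Crystal | Element | Occupancy |

Crediting an atom with too many electrons shrinks its occupancy. Manganese has 23 against zinc's 28, so full manganese sites would give the same 0.8, and the vacancies could be imaginary.

Such an enzyme can keep host manganese at both sites despite EDTA and added zinc, and both metals give anomalous peaks near 1 Å. Before final refinement, record an X-ray fluorescence spectrum, looking for manganese at 5.90 keV and zinc at 8.64 keV. Then collect from the same crystal at 0.98 and 1.305 Å, either side of the zinc edge. At the longer wavelength, zinc peaks fall about fivefold while manganese peaks grow. Interpret occupancy only with the supported element in place.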